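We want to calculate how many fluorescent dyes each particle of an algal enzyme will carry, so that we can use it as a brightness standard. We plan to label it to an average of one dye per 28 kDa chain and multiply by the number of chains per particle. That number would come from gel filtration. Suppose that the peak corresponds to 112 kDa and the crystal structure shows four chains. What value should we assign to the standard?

A gel filtration peak arises from how particles enter pores, so its calibrated mass is only apparent. Dyes per particle equal dyes per chain times true particle mass divided by 28 kDa. Unreduced E. coli DE3 FabG elutes as four chains but mostly has six, through a disulfide needing its strain-specific Cys167. Such an error here would make your value a third low. To find out, check your construct's cysteines and compare reduced and unreduced gels. Then weigh the labelled enzyme by mass photometry near 100 nM and native mass spectrometry across 0.15–40 µM. Calculate from the species present at your working conditions.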